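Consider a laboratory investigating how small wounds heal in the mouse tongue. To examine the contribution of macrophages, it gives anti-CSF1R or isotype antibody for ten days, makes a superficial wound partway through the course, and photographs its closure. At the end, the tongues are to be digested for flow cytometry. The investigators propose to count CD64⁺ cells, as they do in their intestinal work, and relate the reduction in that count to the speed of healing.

A quick analysis would label every missing CD64⁺ cell a macrophage and could credit healing to the wrong population. In the tongue, Langerin⁺ cells are CD64-high even though they express the dendritic cell factor Zbtb46. Sensitivity to blockade also differs between organs. During acute oral candidiasis, about four days of anti-CSF1R largely removes these dendritic cells, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells persist near control numbers.

That pattern is itself thinly documented, and it cannot be assumed for a wound or a ten-day course. Depletion must be measured afresh, subset by subset.

First, include wounded and unwounded animals, each with blocking antibody or isotype. The wounded isotype group controls for changes caused by injury, and the unwounded pair reveals effects on resident cells.

Second, recover the intraepithelial cells that routine digestion can miss. Cut away muscle, mince the remainder, and digest in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C. Strain and stain the suspension without gradient separation.

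Third, select live CD45⁺CD11c⁺MHCII⁺ cells and resolve four subsets with Langerin and CD11b. This division matters most, because it separates populations that CD64 merges. The CD11b-low Langerin⁻ subset should keep a descriptive name, since its high F4/80 and its dependence on Batf3 suggest different lineages.

Fourth, use Ly6C and CCR2 to identify recruited monocytes, which enter the CD11b-high Langerin⁻ gate and may disguise resident losses.

Finally, compare bead-based absolute counts with the matching isotype group, and check any Langerin⁺ loss in stained epithelial sheets. Report confidence intervals, because a nonsignificant change can conceal partial depletion. Macrophages outside the CD11c⁺MHCII⁺ gate require their own assessment.

If only Langerin⁺ cells decline, they become the first candidates for any effect on healing, although altered function in surviving cells remains possible. Persistent macrophages would then be no evidence that the antibody had failed.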